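Rules of thumb inherit the properties of the cases that produced them. A dose of a mitochondrial inhibitor that stops respiration in human cancer cells can be far too low for mouse melanoma cells, possibly owing to a difference in the binding site.

Likewise, the pH dependence of simple ester hydrolysis exaggerates how long certain amine-bearing polymers last in mild acid, probably because the acidity of the solution misrepresents conditions along the chain. Each rule predicts a resemblance that nobody has established.

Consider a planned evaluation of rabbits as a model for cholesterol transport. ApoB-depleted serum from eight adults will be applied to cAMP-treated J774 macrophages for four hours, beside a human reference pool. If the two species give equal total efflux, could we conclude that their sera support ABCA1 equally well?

The inherited property here, corresponding to drug sensitivity or hydrolysis rate, is the human division of efflux among pathways. Assuming it would make rabbits appear a faithful model even if other routes supplied nearly everything.

Mouse serum shows the danger. It gives 10–12% total efflux, yet only about 1 point (range 0–2) is ABCA1-mediated, a share that human expectations can overstate severalfold. The rabbit share needs its own measurement. Assay every serum and the pool, at least in triplicate, on cells pretreated for 16–18 hours with and without 0.3 mM cpt-cAMP. Subtract each condition's serum-free blank, and compare the species on the cAMP-dependent difference and its uncertainty.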